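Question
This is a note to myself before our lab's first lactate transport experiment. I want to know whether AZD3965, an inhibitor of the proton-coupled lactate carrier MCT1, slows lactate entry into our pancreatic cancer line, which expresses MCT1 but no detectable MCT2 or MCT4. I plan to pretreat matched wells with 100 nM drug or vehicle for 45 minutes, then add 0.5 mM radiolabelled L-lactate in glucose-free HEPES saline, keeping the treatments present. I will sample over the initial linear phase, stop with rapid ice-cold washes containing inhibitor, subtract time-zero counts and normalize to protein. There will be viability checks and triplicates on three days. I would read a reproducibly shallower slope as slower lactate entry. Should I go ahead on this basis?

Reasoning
Your reading depends on early label accumulation reflecting transport, and on the drug having access to the carrier that does the transporting, so those are the things to test against your design.

The usual way an MCT1 inhibitor appears to fail is that another carrier takes over, particularly MCT4. Your line has no detectable MCT4 or MCT2, and any remaining route, including diffusion of undissociated acid, would shrink the difference without creating a false one. From what is known of AZD3965, it acts at low nanomolar concentrations, so 100 nM for 45 minutes, maintained during uptake, should be ample.

A subtler possibility is that pretreatment traps lactate made by the cells, so the two groups start with different internal lactate and pH. Internal lactate can accelerate tracer entry by exchange, while acidification can reduce proton-coupled entry. But exchange needs working carriers, and at this dose most should be blocked. Any slowing from acidification would still be slower entry caused by the drug, which is all you propose to claim. Glucose-free saline also limits further lactate production during the measurement.

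Metabolism could matter if label were lost as carbon dioxide or if retention became limited by downstream enzymes. Sampling the initial linear phase keeps those effects small, and 0.5 mM is below the usual millimolar Km of MCT1, so you are in a sensible range. Label could also escape during washing, preferentially from vehicle cells, but your cold washes with inhibitor address exactly that. Time-zero subtraction handles surface carryover, while protein normalization and viability checks deal with having fewer or sicker cells in treated wells. Three separate days let you judge reproducibility across independent experiments.

None of these objections survives as a reason to change the plan, and I would be fairly confident of seeing a clear reduction. Go ahead as written, and read a reproducibly shallower slope as slower lactate entry in the presence of AZD3965.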